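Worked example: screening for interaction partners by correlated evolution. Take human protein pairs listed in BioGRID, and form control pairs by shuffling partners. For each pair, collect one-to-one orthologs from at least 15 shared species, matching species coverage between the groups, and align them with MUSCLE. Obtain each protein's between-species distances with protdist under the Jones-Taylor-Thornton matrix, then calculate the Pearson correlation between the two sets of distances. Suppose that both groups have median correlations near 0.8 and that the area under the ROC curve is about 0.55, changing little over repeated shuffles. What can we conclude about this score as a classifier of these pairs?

Let's start with why shuffled pairs would correlate at 0.8. Every protein's distances largely follow the same species tree: human and mouse are close, and human and fish are far apart, whether or not two proteins touch. Pearson correlation removes differences in overall evolutionary rate but keeps that shared pattern, so we expect high scores in both groups. That helps explain the weak separation, but it doesn't invalidate our measurement of it.

Could our labels be hiding a good classifier? Some shuffled pairs will be undiscovered interactors, but interactions are sparse, so we'd expect roughly a few percent at most. BioGRID also includes indirect and spurious associations, which matters more. Still, to dilute a true area of 0.8 down to 0.55, about five in six listed pairs would have to behave like random ones. That is a lot to blame on errors, and these listed pairs are the ones we set out to classify anyway.

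We might also worry that the groups differ in species sampling, which can shift correlations considerably. But we matched coverage, and shuffling draws on the same proteins. The stability across shuffles also rules out an unlucky control set.

So we can conclude that this score is a poor classifier of these pairs. A listed pair outscores a shuffled one about 55% of the time, against 50% by chance, and a correlation of 0.8 is essentially no evidence of interaction. We haven't shown that interacting proteins never coevolve, and whether removing the species-tree signal would help is a separate test.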